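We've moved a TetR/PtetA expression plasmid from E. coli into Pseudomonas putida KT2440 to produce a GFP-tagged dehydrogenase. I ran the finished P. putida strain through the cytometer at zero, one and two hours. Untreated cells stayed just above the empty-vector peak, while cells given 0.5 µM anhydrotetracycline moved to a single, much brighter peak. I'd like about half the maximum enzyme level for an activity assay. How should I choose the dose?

An ordinary titration will do. Some Tet cassettes brought from E. coli can be almost fully on in P. putida, leaving treated and untreated cells equally bright. Evidence for that is sparse and results differ among labs, so each construct needs checking in its host. Your measurement already does that: the actual plasmid is dim without inducer and gives a separate peak with it.

Split one culture across a zero-inducer control and twofold dilutions starting at 0.5 µM, going low enough for the signal to approach baseline. Include empty-vector cells and measure everything at your intended harvest time.

Using medians, calculate relative expression as (sample − empty)/(full inducer − empty). Confirm that the top doses reach a plateau, then interpolate the dose giving 0.5. Inspect that histogram for a single intermediate peak, since a mixture of dark and bright cells would not give half the level in each cell.

Repeat the chosen dose with independent cultures, check growth, and go ahead with the assay using your present regulator.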